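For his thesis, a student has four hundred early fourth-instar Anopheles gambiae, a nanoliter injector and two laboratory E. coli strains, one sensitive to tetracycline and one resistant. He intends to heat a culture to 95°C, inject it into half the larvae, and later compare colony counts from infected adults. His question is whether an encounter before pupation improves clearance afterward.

**What should he change first?** He should inject the sensitive strain alive, at roughly 34,000 colony-forming units per larva. Expect adult loads to fall by over half, whereas heated cells do little more than wounding.

**Won't survivors spoil his counts?** They will be excluded if he challenges with the resistant strain and uses tetracycline plates.

**How can he explore why killing matters?** The stimulus probably has to outlast pupation, though support is thin. He should add untreated, broth-injected, heat-killed and undegradable bead groups. If beads protect while killed cells fail, persistence becomes more plausible.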